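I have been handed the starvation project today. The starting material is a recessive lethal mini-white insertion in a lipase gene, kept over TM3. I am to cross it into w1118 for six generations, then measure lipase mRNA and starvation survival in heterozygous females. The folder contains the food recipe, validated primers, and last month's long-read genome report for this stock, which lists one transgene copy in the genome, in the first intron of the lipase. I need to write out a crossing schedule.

Mini-white eye colour depends on where the marker sits and how many copies a fly has. That matters when a balanced chromosome carries an extra insertion nobody has recorded. The two can recombine apart in females, and someone picking the reddest flies can lose a paler intended allele. Both products may be homozygous lethal, and the wrong one may even show raised target mRNA. With an uncharacterised stock, I would therefore breed and genotype each shade separately.

Here, though, the whole genome of this very stock has just been sequenced, and it contains a single copy in the right place. There is no second element to separate. Pigment identifies my allele, so I can use the ordinary scheme and pool carriers.

1. I will cross stock males to w1118 virgins and collect pigmented virgin daughters that lack the balancer.
2. I will mate groups of those daughters to w1118 males. Passing the allele through females allows recombination to replace the surrounding background.
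3. I will repeat this until six generations are complete, taking any healthy pigmented virgins and holding the previous vials as a backup. Eyes darken with age and can differ between the sexes, so such variation is no reason to split the line.
4. From the last cross, I will collect pigmented females and their white-eyed sisters, reared together at controlled density.
5. I will measure lipase mRNA in six biological replicates per genotype, calculating the ratio as 2^(−ΔΔCt). An insertion need not abolish expression from its chromosome, so I will not insist on a halving. A fall of a quarter would be about 0.4 cycles.
6. I will put age-matched females on agar without food in replicate vials, score deaths at fixed intervals, and compare the survival curves.

At roughly two weeks per generation, the crosses should take about three months. I can start collecting w1118 virgins tomorrow.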